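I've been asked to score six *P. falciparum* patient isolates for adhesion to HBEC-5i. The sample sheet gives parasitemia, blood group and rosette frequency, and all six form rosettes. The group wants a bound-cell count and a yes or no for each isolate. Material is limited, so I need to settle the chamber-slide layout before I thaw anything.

I should split each isolate between an overnight ring start and the ordinary one-hour trophozoite assay. The short test alone could give false negatives, as it does for rosetting IT/R29. Nobody has established a ring advantage for patient isolates, and even labs using the approach get different answers, so I need my own comparison.

I'll aim for 5% parasitemia and 1% hematocrit, matched between arms, in supplemented DMEM-F12 with 10% fetal bovine serum. Each monolayer, over 70% confluent, gets 500 µl of unpurified culture and sits still at 37°C in 5% CO₂. Both arms need a known binder and a nonbinder.

For washing, the chambers come off and the slides spend 30 minutes upside down on tube lids in 10 ml of warm, bicarbonate-free RPMI (pH 7.2) in a 90-mm dish. Then I'll count ten fields.

Where both arms are blank but the known binder holds, I'll investigate wash losses before entering a no. Any isolate reproducibly above background in either arm gets a yes, with the starting stage recorded.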